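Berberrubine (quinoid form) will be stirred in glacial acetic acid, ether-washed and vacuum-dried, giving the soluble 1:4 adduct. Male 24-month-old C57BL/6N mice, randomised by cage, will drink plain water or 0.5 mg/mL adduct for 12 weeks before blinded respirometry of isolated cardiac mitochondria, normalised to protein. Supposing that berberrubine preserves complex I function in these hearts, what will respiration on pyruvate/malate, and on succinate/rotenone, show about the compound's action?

Pyruvate/malate supplies electrons through complex I, whereas succinate/rotenone bypasses it but shares complexes III and IV. Could the adduct behave differently from berberrubine itself? It dissociates on dissolving, and gut pH then sets berberrubine's protonation, so better solubility may increase exposure without changing the molecule absorbed or cleared. The accompanying acetate, roughly 1 mg daily, is trivial beside that from gut fermentation.

With cages as the unit of comparison, treated mice should therefore show higher ADP-stimulated respiration per milligram of protein on pyruvate/malate, with little or no difference on succinate/rotenone. That pattern indicates that berberrubine preserves complex I-linked respiration, without a general increase in downstream respiratory capacity.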